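This method is for testing whether a host response requires genome replication by herpes simplex virus 1 (HSV-1). The usual approach, using viral polymerase inhibitors and a polymerase-null virus, can make replication look essential when it is not. In human fibroblasts 12 hours after infection at 10 PFU per cell, phosphonoacetic acid, acyclovir and polymerase deletion each abolish host tRNA induction. Yet a nonreplicating virus lacking the transcriptional regulator ICP4 induces nuclear-encoded tRNA about as strongly as wild type.

Polymerase blocks share a confound: they leave fewer templates and inactive late promoters, which lowers viral RNA. Expect roughly 20-fold less than wild type with a polymerase-null virus, while an ICP4 mutant retains a few times that amount. The blocks probably prevent tRNA induction by leaving too little total viral expression.

Run an ICP4 mutant alongside mock, wild-type and polymerase-blocked infections, measuring the response, viral genomes by qPCR and total viral RNA in each, including under drugs. If the response survives any verified block, replication is not strictly required, although it may contribute in normal infection. If every block abolishes it, vary the input dose to see whether matching the viral RNA level of an inducing infection restores it.

A negative result with the ICP4 mutant does not establish dependence. This virus overproduces only immediate-early transcripts, is deficient in early and late proteins, and makes severalfold less total viral RNA than wild type.

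One way to compare viral RNA is to add ERCC spike-ins to 500 ng of total RNA before ribosomal RNA depletion and sequencing. Divide viral mapped reads by spike-in reads and multiply by one million. When the response is tRNA induction, score precursors separately, since they rise much more than mature forms.

The misleading loss of response is established for tRNA induction under the fibroblast conditions above. For other responses, cell types, doses or DNA viruses, include a comparable regulatory mutant if one is at hand, and check whether the polymerase block lowers viral RNA before constructing one. Add a later time point too, since a delayed response can look absent.

Polymerase blocks alone are enough when the response survives them and qPCR confirms that replication has stopped. When the response disappears, report it by default as sensitive to polymerase blockade, and test a different kind of nonreplicating mutant and compare viral RNA before deciding whether it requires replication.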